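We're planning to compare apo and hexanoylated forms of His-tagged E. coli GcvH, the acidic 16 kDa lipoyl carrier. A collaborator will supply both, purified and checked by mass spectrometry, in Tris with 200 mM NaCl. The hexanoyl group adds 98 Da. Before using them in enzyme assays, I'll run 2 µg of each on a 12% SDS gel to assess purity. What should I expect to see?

You are about to judge two nearly equal masses by their mobility, in a kind of protein for which the two are only loosely connected. Small acidic proteins are poorly coated by SDS, so calculating a percentage change in mass won't tell you whether a modified form will move, or which way.

The calculation for your pair predicts matching bands. Should the hexanoylated sample run lower, you might reject good material as truncated. If it contained a little apo protein, you might call the second band an unrelated contaminant.

I raise this because the same GcvH carrying an octanoyl group, just 126 Da, runs clearly faster than apo protein on 12% SDS-PAGE. That gel distinguishes them better than a 12% native gel does. Nobody has established whether detergent binding, charge or conformation is responsible, so a faster band with your shorter chain is only a possibility. It might not shift at all.

Your verified samples can settle it. Load each alone and both together, on an SDS gel and a native gel, and see where the mixture gives two bands. If SDS-PAGE separates them, use it for later reactions too: quench directly in SDS loading buffer, to 1×, and take the lower band as product if that is where your hexanoylated standard lies.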